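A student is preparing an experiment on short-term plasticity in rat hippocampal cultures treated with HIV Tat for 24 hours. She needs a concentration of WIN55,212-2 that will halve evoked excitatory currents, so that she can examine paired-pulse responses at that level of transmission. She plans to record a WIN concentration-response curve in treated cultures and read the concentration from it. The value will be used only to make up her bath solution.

Question 1. When does a WIN curve give the wrong impression in such cultures?

It misleads when it is taken as proof that CB1 function is intact. At least one type of Tat leaves the curve unaltered at excitatory synapses while reducing responses to 2-AG and THC. Results are not uniform among labs, so a person making that claim should compare both of those agonists in their own treated and control cultures.

Question 2. Does the student need those comparisons?

She does not. Her only question is how much WIN produces a given inhibition, and she is measuring that very drug in the cultures where she will use it. She infers nothing about other agonists or the health of the receptors.

Question 3. How should she obtain the value?

She should apply increasing concentrations at the stimulation rate she intends to use, normalize the currents to baseline, and fit a curve. The point she wants is where the current reaches 50% of baseline, which differs from the EC50 if maximal inhibition is incomplete. She should make up her bath at that concentration and proceed.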